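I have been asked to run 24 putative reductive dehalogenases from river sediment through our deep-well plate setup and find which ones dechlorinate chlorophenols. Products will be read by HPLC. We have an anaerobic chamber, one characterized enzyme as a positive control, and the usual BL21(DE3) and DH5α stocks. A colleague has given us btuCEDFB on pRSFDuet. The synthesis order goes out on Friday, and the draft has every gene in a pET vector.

I should change that order. Each enzyme needs cobalamin and two [4Fe-4S] clusters, and T7 expression in BL21(DE3) can give so little activity that real substrates are missed. A plate of blanks would tell me nothing.

My starting point will be a trc promoter in DH5α. That host can be several times better, and it gives useful activity even with native B12 uptake. I will add the pRSFDuet helper too. Its T7 promoters make it look pointless in DH5α, but it can roughly double cobalt loading and activity there, possibly through background transcription from its many copies.

1. I will clone the control enzyme under trc and put it into both strains, each with either the helper or empty pRSFDuet.
2. I will grow the cultures aerobically in rich medium and add 1 µM hydroxocobalamin at OD600 0.4–0.6.
3. At 0.8–1.0, I will chill them, purge with nitrogen, add iron and cysteine, and induce with 1 mM IPTG overnight at 15 °C. Everything afterward stays anoxic.
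4. I will assay lysates with titanium(III) citrate and methyl viologen, ranking by product per amount of cells. Band intensity would count inactive protein too.
5. Only then will the 24 candidates go into the winning system.
6. For each enzyme I pursue, I will purify it and divide moles of cobalt by moles of protein, since occupancy varies widely between enzymes. Specific activity divided by that fraction estimates the activity of cobalamin-loaded enzyme. Full loading also requires eight irons and eight acid-labile sulfides.

The pilot matters because the host preference rests on one enzyme, and neither the promoter's own contribution nor the helper's mechanism is established. If I can borrow a strain engineered for iron-sulfur assembly, I will try that first, as it may do much better.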